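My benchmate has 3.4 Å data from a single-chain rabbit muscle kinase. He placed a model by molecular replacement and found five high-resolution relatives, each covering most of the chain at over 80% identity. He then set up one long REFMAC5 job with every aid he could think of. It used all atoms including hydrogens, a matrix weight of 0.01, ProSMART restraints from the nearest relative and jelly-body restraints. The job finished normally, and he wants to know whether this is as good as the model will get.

It can probably be improved, and I would change three settings.

First, he should set MAKE HYDROGEN NO. Riding hydrogens look free because they bring no extra parameters, but beyond 3 Å REFMAC5 usually returns an R free about half a point higher with them, and occasionally well over a point. The cause is unknown. If he wants them to relieve clashes, he should compare two otherwise identical jobs and expect a small penalty. That check is also useful because the effect may differ in newer versions.

Second, he should restore automatic weighting. A small fixed value feels cautious but usually gives a worse R free, and resolution is no guide to the best value.

Third, he should split the job. Homologue restraints draw the model towards a better structure, while jelly-body restraints resist changes in its current distances. Used in turn, the former correct it and the latter let it settle gently into his data.

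For the rerun, he should proceed as follows.

1. Confirm that each relative reaches 75% coverage and identity, preferring identity above 85%. Sort them by summed global and local r.m.s.d., smallest first.
2. Run 40 cycles with ProSMART restraints, EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, leaving jelly-body off.
3. Give the output 20 cycles with external restraints removed and jelly-body sigma at 0.01.
4. Do this for the nearest one, two and three relatives, the furthest one, two and three, and all five. Add trials with backbone hydrogen-bond restraints and with jelly-body alone.
5. Choose the smallest Q = R free + c × (top MolProbity percentile − the run's percentile), where c is the spread in R free over the spread in percentiles, or zero if the latter do not vary.

A drop of two to three points from the starting model is realistic, although the selected figure will be a little optimistic. He should look for better Ramachandran statistics and rebuild where difference density demands it. If nothing moves, he should retry molecular replacement with another conformation.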